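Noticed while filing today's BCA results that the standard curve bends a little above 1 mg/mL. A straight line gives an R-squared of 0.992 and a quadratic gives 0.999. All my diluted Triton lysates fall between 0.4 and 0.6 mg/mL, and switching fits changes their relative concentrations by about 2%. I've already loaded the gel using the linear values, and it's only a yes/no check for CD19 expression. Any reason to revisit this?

No, carry on with the gel. Slight curvature at the top of a BCA curve is normal, your samples sit well below it, and a 2% difference cannot change a yes/no CD19 result. Just note that you used the linear fit. If future samples read above 1 mg/mL, dilute them further or use the quadratic.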